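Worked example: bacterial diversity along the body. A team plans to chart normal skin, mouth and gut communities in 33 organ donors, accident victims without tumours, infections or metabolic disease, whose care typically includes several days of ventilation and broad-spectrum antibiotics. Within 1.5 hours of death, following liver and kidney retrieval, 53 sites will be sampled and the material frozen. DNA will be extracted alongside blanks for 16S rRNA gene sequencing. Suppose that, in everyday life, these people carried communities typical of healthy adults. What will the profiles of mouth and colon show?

Let's start with a healthy community on the day of the accident and follow it to the read counts. First it spends several days in intensive care. In the mouth, intubation stops chewing, dries surfaces and reduces salivary clearance, while antibiotics suppress susceptible residents. In the colon, antibiotics arrive through bile or across the wall, fibre intake falls and motility slows. Sensitive bacteria decline and resistant ones expand. To matter, this must rival ordinary differences between people, and days of broad-spectrum treatment can shift major taxa tenfold or more, as a rough estimate.

Could we still read the original community from dead cells? Partly, especially in retained stool, but their DNA is degraded, swallowed or passed, and diluted by the survivors' growth.

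Next come death and organ retrieval. Ninety minutes allows little growth compared with the preceding days, and freezing largely stops it. Extraction leaves some tough cells behind, and blanks reveal reagent DNA, which is minor at these dense sites. Finally, sequencing gives us proportions, so survivors rise even without multiplying. None of these steps undoes the hospital stay.

We should expect mouth and colon to remain distinguishable, but to show antibiotic-exposed, critical-care communities. The mouth will probably have fewer usual commensals, with staphylococci, Acinetobacter, Pseudomonas or enteric organisms prominent in some donors. The colon will probably have lower diversity, fewer Faecalibacterium and Roseburia, and more Enterococcus or Enterobacteriaceae, depending on the drugs. We should record those exposures and compare against oral and stool samples from healthy volunteers before calling anything normal.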